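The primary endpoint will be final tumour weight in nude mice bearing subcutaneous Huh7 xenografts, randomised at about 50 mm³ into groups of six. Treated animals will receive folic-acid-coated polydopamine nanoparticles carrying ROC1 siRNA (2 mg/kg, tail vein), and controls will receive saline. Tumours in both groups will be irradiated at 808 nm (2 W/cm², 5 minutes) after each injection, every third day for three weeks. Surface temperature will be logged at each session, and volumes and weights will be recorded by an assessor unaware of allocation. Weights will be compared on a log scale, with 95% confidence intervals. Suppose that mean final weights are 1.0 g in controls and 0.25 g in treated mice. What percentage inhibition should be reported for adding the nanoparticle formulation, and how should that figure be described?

Polydopamine absorbs 808 nm light and converts it to heat, while the particles also deliver siRNA intended to suppress ROC1. Folic acid is included to encourage tumour uptake. Because both groups are irradiated, the comparison accounts for the laser's effect on tissue alone. Any extra heating in treated tumours is part of what the formulation does, and the temperature logs will show its size.

Inhibition will be calculated as 100 × (1 − treated weight/control weight). Means of 0.25 g and 1.0 g give 75%. The log analysis estimates a ratio of geometric means, so that ratio will be reported with its 95% confidence interval and identified as such if the quoted means are arithmetic. Ratio limits L and U convert to inhibition limits of 100 × (1 − U) and 100 × (1 − L).

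The result will be described as a 75% lower mean final tumour weight with ROC1 siRNA nanoparticles plus irradiation than with saline plus irradiation. This is the effect of the whole formulation under irradiation, without apportioning it between heating, silencing and the carrier.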